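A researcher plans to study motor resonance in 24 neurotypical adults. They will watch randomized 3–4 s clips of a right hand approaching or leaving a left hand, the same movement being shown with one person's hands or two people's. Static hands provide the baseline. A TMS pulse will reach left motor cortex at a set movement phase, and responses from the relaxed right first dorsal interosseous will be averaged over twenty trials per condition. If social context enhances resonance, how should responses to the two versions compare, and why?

Watching a hand move tends to raise corticospinal excitability in the muscles that the observer would use for that movement. A pulse over left motor cortex reads this out as a motor-evoked potential in the right hand. If social context strengthens resonance, the same movement should produce more facilitation when it involves another person.

One concern is that the two versions might depict different amounts of muscle activity, since resonance follows grip, force and finger movement. To mimic a social effect, the two-person clips would need consistently greater index finger involvement at the moment of stimulation. Here the movement is the same and the pulse is tied to a set phase, so remaining differences should be small. A comparison of finger posture and speed across the clips is sufficient to confirm the match.

Another concern is that pulses a few seconds apart could alter excitability over the session. At this rate any drift should be modest, and randomization distributes it across both versions, so it is unlikely to create or erase the contrast.

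If the hypothesis is correct, first dorsal interosseous responses should be larger for the two-person clips than for the matched one-person clips, with a greater increase relative to static hands. The comparison should be made within participants, separately for approaching and leaving movements, since the enhancement need not be equal for both. Because the movement and stimulation phase are matched, the extra facilitation would reasonably be attributed to the social context.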